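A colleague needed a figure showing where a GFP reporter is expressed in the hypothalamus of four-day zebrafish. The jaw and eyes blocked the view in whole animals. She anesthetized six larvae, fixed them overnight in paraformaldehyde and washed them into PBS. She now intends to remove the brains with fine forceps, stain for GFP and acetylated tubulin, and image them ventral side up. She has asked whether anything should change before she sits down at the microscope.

She should go ahead and dissect the brains by hand. At roughly five minutes each, six larvae will take about half an hour, and paraformaldehyde suits both of her stains.

Dissection becomes a bottleneck when an experiment calls for many brains, since a hundred would fill a working day. In that case it pays to fix in 2% trichloroacetic acid from the outset, digest for 10–20 minutes in 1 mg/mL collagenase, wash, and swirl the larvae until the brains come free together. The price is a pilot to set the digestion time, indistinct bright-field anatomy and poor preservation of some antigens.

With six specimens, there is almost no labor to save. The pilot alone would take longer than her dissections, and she would need fresh larvae, because those already in paraformaldehyde cannot be assumed to fall apart in the enzyme. Her preparation also keeps native GFP fluorescence and bright-field landmarks available for the figure. She can remove the brains, confirm that the hypothalamus is undamaged, and stain as planned.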